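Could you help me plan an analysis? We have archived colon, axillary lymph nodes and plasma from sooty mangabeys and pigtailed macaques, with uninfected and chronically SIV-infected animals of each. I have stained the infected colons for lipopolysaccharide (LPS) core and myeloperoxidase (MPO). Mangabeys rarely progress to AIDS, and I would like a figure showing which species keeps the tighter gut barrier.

Stain your uninfected colons too, and judge each species by its change from its own baseline. Local staining reflects uptake, retention and resident cells as well as leakage. Healthy African green monkeys carry more colonic LPS and MPO than healthy rhesus, matching some chronically infected rhesus, despite intact epithelium and nearly LPS-free peripheral nodes. Mangabeys may or may not share that baseline, so measure it.

1. Stain all groups together, including chronically infected rhesus tissue as a positive control.
2. Calculate 100 × positive area / tissue area, averaging 9–12 fields at 200× per animal. Weigh changes against variation between animals.
3. Stain claudin-3, trace three or four stitched epithelial stretches at 100×, and calculate 100 × damaged length / total length.
4. Add polyclonal anti-E. coli, and apply both microbial stains to the nodes.
5. Check matched plasma for LPS, soluble CD14 and intestinal fatty acid-binding protein.

Build the figure around change, continuity and spread. Rising staining with breaks and positive nodes indicates failure, whereas high, stable staining with continuous epithelium and clean nodes indicates containment.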